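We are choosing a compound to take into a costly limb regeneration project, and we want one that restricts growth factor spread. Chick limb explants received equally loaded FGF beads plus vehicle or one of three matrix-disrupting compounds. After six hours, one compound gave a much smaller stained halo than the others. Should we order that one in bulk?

First check whether that compound left the beads depleted. Equally loaded beads can diverge in different tissue conditions, so a small late halo may follow wide early spread. Repeat with fixation at one, two and six hours. Measure a thin band just inside each bead's edge at one unsaturated exposure, subtracting blank-bead background. Rank compounds by their tissue profiles at early times when bead signals match vehicle. Dividing by final bead brightness ignores earlier output. Depletion is not established for your compounds, but if you find it, the six-hour halo cannot justify the purchase.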